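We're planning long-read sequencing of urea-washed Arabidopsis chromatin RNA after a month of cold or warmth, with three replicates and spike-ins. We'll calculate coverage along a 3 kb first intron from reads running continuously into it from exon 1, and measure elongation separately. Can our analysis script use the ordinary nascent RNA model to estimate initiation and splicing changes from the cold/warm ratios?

Intron coverage can combine different kinds of molecule, and opposing trends disappear when summed. In particular, excised introns may remain on washed chromatin. If degraded slowly, they add signal toward the 3' end, counterbalancing nascent RNA and making faster splicing look like an initiation change.

For that to happen, though, excised introns must enter the count. Every read you count still joins exon 1 to the intron, and the first step of splicing breaks that junction. However many lariats sit in your pellet, they add nothing to this coverage.

So use the ordinary model. Normalise to your spike-ins, constrain elongation with your separate measurement, and fit using replicate errors. With elongation unchanged, a ratio falling toward the 3' end supports faster splicing, while a uniform shift supports altered initiation.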